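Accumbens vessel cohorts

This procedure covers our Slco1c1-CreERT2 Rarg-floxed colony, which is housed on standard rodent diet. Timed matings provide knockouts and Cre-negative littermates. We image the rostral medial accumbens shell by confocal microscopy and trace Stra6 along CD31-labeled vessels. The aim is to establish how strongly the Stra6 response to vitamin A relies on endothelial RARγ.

1. Replace the dams' diet with vitamin A-free pellets on gestational day 14. Standard diet induces Stra6 early, leaving weeks of residual staining that masquerades as RARγ independence.
2. Continue through nursing and weaning, weighing pups regularly to catch poor growth. Do not enroll chow-reared litters, whose liver reserves may sustain expression.
3. Inject all four-week-olds with 2 mg tamoxifen intraperitoneally, once daily for three days. Deleting while Stra6 is low matters most.
4. Introduce matched pellets with 14,000 IU/kg vitamin A at five weeks to test fresh induction and recover control staining. Reserve depleted mice of both genotypes for baselines.
5. Perfuse a week later. Trace strong and weak staining separately, since pooling blurs the difference. Use the meninges to confirm that the antibody worked.
6. Check deletion, low baselines, and recovery against continuously supplemented controls, because these timings have had little independent testing.
7. Report 1 − (knockout rise / control rise), where each rise is refed minus depleted coverage. Label it as dependence of induction, since maintenance was not tested.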